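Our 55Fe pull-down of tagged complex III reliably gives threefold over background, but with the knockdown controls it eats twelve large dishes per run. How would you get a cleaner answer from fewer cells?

I'd cut the background first, since threefold usually reflects iron sticking to the beads, and more cells won't improve that ratio. Try one 10 cm dish per sample with these changes:

- Label with about 1 µM 55Fe-transferrin for 24 to 48 hours, once knockdown is established. Reduce the serum if growth allows, because its iron dilutes your label.
- Wash the cells with cold PBS containing 1 mM EDTA, and make crude mitochondria by digitonin permeabilization to limit losses.
- Solubilize in 1% dodecyl maltoside and clear at 20,000 g for 20 minutes, or 100,000 g if background persists.
- Bind to 10 to 20 µL of magnetic beads for an hour, change tubes at the last wash, and count a competitive eluate for 10 minutes.

Pilot this on tagged and untagged cells, with a lysate-free blank. If untagged counts approach the blank, you need more label or longer counting instead of more washing. In the full run, include untagged knockdown cells and normalize to recovered bait.

If your knockdown targets a core assembly factor such as ISCU2, mitochondrial iron loading may raise counts and hide cluster loss. This varies between labs, so check lysate 55Fe per milligram and untagged counts under knockdown. If they rise, deplete the cluster-ligating subunit UQCRFS1 instead, with the tag on another subunit, and confirm that lysate iron stays level.

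Remember that three of the five irons per monomer are in heme, so losing the Rieske cluster alone removes only about 40% of the specific signal. If that cluster is your question, blue native blots for UQCRFS1 plus antimycin-sensitive activity need far fewer cells, although both are indirect.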